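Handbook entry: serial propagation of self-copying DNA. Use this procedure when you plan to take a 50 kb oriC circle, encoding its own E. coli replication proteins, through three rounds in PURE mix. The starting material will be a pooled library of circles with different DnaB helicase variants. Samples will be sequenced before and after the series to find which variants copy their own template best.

The usual approach is droplets, whose drawback is extra handling. When the only concern is the smaller byproducts that appear after about two bulk rounds, 8% dextran can replace them for a short series. This job, however, selects among protein variants, so use droplets.

1. Emulsify at well below one circle per droplet, so that each helicase acts on the DNA encoding it. In bulk, all templates would share the proteins.
2. Incubate, recover the DNA and re-encapsulate each round to renew that link.
3. Sequence the pools and rank the variants by enrichment.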